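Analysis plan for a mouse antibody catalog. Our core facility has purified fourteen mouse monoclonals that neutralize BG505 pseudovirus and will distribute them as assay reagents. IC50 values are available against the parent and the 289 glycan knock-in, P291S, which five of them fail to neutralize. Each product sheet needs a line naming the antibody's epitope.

No sheet will say "241/289 hole" from P291S escape alone, because that mutation blocks C3/V4 antibodies too. We will test S241N, P291S and T465N individually alongside C3/V4 mutants, flagging 100 × parent IC50 / mutant IC50 below 50%.

S241N loss with C3/V4 mutants spared supports the hole, once footprinting excludes fusion-peptide binding. Loss at 357–360 or 396 earns only "C3-region." Additional dependence on glycans 339/392, with S241N tolerated, supports C3/V4, though some mouse antibodies there barely need them. Additional T465N loss, with both other knock-ins tolerated, suggests C3/465, but this distinction remains unproven.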